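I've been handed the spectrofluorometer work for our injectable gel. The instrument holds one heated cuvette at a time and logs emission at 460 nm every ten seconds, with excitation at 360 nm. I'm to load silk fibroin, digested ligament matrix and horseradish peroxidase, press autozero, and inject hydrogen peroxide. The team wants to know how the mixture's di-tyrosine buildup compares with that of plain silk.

Autozero only removes the starting background. With both reagents present, matrix fluorescence may sink for ten minutes or so, further with more peroxide, and a peroxide-free cuvette would miss that too. I need a matched matrix-only run with enzyme and peroxide, especially as ligament may behave differently. I'll zero that trace at its trough and log the drop separately. Then I'll add its later gain to silk's gain and overlay the mixture's curve. They may not agree, so I can't simply subtract the matrix and call the remainder silk.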